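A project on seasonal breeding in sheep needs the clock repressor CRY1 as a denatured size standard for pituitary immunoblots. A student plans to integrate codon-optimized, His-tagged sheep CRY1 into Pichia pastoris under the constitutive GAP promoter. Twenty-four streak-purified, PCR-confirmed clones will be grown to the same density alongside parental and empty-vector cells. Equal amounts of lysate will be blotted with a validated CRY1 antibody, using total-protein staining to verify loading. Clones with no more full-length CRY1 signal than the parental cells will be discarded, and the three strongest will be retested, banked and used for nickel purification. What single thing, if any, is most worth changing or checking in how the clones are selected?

Your screen assumes that a strong band at the expected position identifies a clone that will supply a usable standard, so the question is how a clone could win the screen and still let you down.

The most plausible route comes from constitutive expression. If CRY1 burdens the yeast, selection starts as soon as the construct integrates, and your strongest producers could be those making a harmless, mutated or misfolded version. That would matter for a binding or repression assay. You only need the protein to migrate correctly in SDS and react with the antibody, however, and the blot tests both directly. A point mutation that preserves those properties costs you nothing, while a substantial truncation would fail your full-length criterion. Even aggregated protein is usable, because nickel purification works in urea or guanidine.

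The band could instead belong to a yeast protein, perhaps a related photolyase, but that would also appear in the parental and empty-vector lanes. Differences in growth or loading could distort the ranking, but you are matching culture density and checking total protein. Mixed colonies and unstable expression are covered by streak purification and retesting before banking.

A CRY1 antibody does not establish that the His tag is intact. Still, three independent clones are unlikely all to have lost it through mutation, and any proteolytic loss would become obvious at the first purification. The tag itself adds only about 1 kDa, plus any linker, to a protein of roughly 66 kDa. That small offset, like any difference in phosphorylation from pituitary CRY1, would be shared across clones and would not be fixed by choosing differently.

I see little risk of this screen picking clones unsuitable for a denatured size standard, and nothing in the selection is worth changing. Go ahead as planned.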